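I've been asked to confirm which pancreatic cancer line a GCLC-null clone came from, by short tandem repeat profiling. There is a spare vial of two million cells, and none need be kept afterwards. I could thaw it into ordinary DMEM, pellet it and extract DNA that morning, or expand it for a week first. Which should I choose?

I'd be putting cells that can't make an essential molecule into medium that doesn't replace it. That spoils a result when the result depends on survival or growth. Such knockouts can die over three or four days, largely by apoptosis, despite ferroptosis protection, and glutathione ethyl ester may not replenish them. Cloning can take fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, as glutathione alone may support only brief growth. Labs disagree, so anyone growing this clone should check by withdrawal and colony assays.

My question, though, needs only DNA. Even if some cells start to die on the bench, their repeat lengths won't change, and the vial holds far more than I need. I'll thaw into ordinary DMEM, pellet, extract that morning, and compare the profile with those of the candidate parental lines.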